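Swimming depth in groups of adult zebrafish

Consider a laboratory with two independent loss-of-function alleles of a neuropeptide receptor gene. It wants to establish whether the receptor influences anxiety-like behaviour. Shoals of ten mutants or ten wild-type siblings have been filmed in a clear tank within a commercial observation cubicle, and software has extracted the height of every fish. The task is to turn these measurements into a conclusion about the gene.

Each recorded height reflects both the fish's genotype and its surroundings. A cubicle removes distractions but also offers shelter, in which a severely bottom-dwelling mutant may appear normal. Other mutants rise to the surface only when enclosed. Because wild types may keep the same depth throughout, their performance validates neither setting.

Both alleles and their controls must therefore be filmed enclosed and also uncovered at the centre of the room. Hold the tank and water depth constant, and match illumination as closely as possible. Record fresh shoals for ten minutes after five minutes of settling, and average occupancy of each vertical third by shoal.

With the shoal as the unit, let D be the mutant mean less the wild-type mean. The contrast D(exposed) − D(enclosed) measures dependence on setting. A negative conclusion requires intervals that exclude a meaningful D in each. Surface preference has no established meaning and does not demonstrate calmness.

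These effects are known from a single gene family, and their generality is uncertain. Comparing depth in covered and exposed home tanks provides a simple check.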